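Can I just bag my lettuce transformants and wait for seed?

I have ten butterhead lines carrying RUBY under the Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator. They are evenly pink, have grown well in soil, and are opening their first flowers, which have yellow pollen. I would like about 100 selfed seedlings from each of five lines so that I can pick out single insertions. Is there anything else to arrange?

Best answer: Yes, let them self, and harvest each plant separately as its heads ripen.

Seed becomes a worry when RUBY is expressed strongly enough to turn lettuce uniformly deep red, as it can be from the lettuce ubiquitin promoter and terminator. Those plants may look healthy yet give only about 0–50 selfed seeds, apparently through male sterility, so they need wild-type pollen from the first flower. Your pink plants carry the weaker Arabidopsis cassette, which is the one to choose when seed matters. Such plants usually self successfully, so you have no reason to raise pollen donors or cross by hand. Ten lines also leave room for an occasional failure.

Count the filled seed, sow your hundred per line, and score both red and pink seedlings as carriers. With k unlinked insertions, the expected pigmented fraction after selfing is 1 − (1/4)^k. That is three quarters for one locus and fifteen sixteenths for two. Keep the families near three quarters, which may split roughly 1:2:1 into red, pink and green.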